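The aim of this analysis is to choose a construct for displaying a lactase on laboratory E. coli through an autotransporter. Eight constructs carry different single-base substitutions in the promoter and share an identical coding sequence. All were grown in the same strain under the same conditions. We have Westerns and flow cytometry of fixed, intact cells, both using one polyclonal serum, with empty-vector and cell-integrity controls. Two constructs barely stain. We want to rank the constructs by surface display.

The constructs will be ranked by staining in the usual way. Dark cells can mislead when an amino acid substitution changes a passenger's fold and hides its epitopes despite normal export. These constructs all encode the same protein in the same host, so that concern does not apply. After checking cell integrity, we will subtract the empty-vector median from each sample's median fluorescence and rank the values, reporting Western intensities alongside them. The two dim constructs will be recorded as displaying little passenger, without further exposure tests.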